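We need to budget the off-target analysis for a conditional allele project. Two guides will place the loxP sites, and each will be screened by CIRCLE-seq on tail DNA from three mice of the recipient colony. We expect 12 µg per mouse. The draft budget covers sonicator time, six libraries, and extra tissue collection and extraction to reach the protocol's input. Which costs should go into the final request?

The tissue cost follows from how circles are made. Genomic DNA is fragmented, given adapters and circularized, and whatever remains linear is digested. If a fraction f of the input mass m survives, the circle mass is f × m. Cleavage takes 0.25 µg, so n reactions require:

m = n × 0.25 µg / f.

The draft treats f as a constant, yet it depends on the fragmentation workflow. The sonication protocol's 25 µg per reaction implies f = 0.01, and actual recovery can be far lower. Two guides would take 50 µg per mouse even at the nominal rate.

With mouse tail DNA, enzymatic fragmentation using KAPA HyperPlus needs as little as about 3.5 µg per reaction, so f is roughly 0.07. Two guides then take 7 µg, within the 12 µg available.

Obtain your own f by taking 3.5 µg of spare DNA through the kit workflow. If it gives under 250 ng of circles, examine fragment size and ligation, then put the measured fraction into the formula.

Request the kit, one pilot and six sequenced libraries in place of sonicator time and extra tissue.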